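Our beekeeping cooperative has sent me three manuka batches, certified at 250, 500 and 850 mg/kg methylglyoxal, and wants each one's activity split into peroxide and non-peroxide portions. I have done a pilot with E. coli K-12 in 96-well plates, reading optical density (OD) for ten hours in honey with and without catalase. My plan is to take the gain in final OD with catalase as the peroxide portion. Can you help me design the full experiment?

I would change two things, and the more important is your controls. Catalase can reduce the inhibition caused by methylglyoxal (MGO) itself, so some of the gain you plan to call peroxide could appear with MGO alone. The other is your readout. Below its inhibitory concentration, manuka chiefly postpones growth. At ten hours a late culture can look fully inhibited, while by the next day it may look untouched.

First, prepare three artificial honeys with 250, 500 and 850 mg/kg MGO. Take all six honeys through the same 1–32% w/v series, with and without catalase, even if that needs more plates. Include plain broth, broth with catalase, and sugar without MGO.

Second, titrate catalase down to the smallest amount that clears peroxide spiked into honey. Add parallel wells with an equal mass of albumin. Why catalase relieves MGO inhibition is unsettled, but relief by albumin would suggest binding to protein.

Third, inoculate replicates at around 1,000 cells/mL and read for a full 24 hours. Expect delays at roughly 1–4% and no growth at roughly 8–16%, and add doses within the delaying range.

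Fourth, set a threshold at 10% of the untreated culture's maximum blank-corrected OD and interpolate each crossing time. Subtract the broth time, with or without catalase as appropriate, to obtain the delay, D. Wells that stay below threshold are reported as over 24 hours and are not subtracted.

Fifth, for each batch and dose, work out the apparent peroxide delay, P = D(honey) − D(honey + catalase), and the MGO rescue, R = D(MGO) − D(MGO + catalase). Give the cooperative an approximate peroxide portion from (P − R)/D(honey) to P/D(honey), calling the rest non-peroxide. Peroxide is only demonstrated when P exceeds R by more than replicate error.

Finally, measure peroxide production in the diluted batches. The adjustment has not been validated, and it assumes additive delays and similar MGO behavior in real and artificial honey.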